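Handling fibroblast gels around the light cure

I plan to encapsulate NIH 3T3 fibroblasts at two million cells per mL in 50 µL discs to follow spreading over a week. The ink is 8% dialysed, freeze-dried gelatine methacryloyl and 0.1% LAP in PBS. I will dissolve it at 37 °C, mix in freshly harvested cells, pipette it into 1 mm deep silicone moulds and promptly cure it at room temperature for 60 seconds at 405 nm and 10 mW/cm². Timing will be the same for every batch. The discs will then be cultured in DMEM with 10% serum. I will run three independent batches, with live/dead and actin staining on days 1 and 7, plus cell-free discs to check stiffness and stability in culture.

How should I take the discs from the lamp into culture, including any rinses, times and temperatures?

Once the lamp goes off, radical production stops and the remaining reactive species die away quickly, so there is nothing you need to quench. The covalent network should also be ready for warming. Any extra firmness from gelatine cooling will relax at 37 °C, but holding the discs on the bench would only postpone that. Your fixed timing should keep that contribution similar between batches, and the cell-free discs will show whether the cure holds up in culture.

Leftover LAP is the main argument for rinsing, since a short exposure consumes only part of it. However, 0.1% is a modest starting concentration, and putting a 50 µL disc into 1 mL of medium eventually dilutes it about twentyfold. Small molecules take tens of minutes to leave a gel 1 mm thick, so a few quick PBS dips would mostly wash its surface. Your polymer is already dialysed, which makes residual synthesis chemicals a weak reason for extended washing too.

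Meanwhile, the cells have been without nutrients since you mixed them into the PBS-based ink. A few minutes of that should be harmless, but there is no benefit in extending it when complete medium removes LAP just as well. Each disc contains about 100,000 cells, a reasonable load for that volume of medium, and I would not expect serious oxygen limitation at the starting density and thickness.

I would go straight into culture. Within a couple of minutes of curing, wet each disc with a little DMEM containing 10% serum at 37 °C, ease away the silicone and lift the disc with a sterile flat spatula. They will be about 8 mm across, so place one per well in a 24-well plate with 1 mL of the same warm medium, and return them to 37 °C in your usual CO2 incubator. No separate rinse is needed. Replace the medium the next day, when you take your first staining samples, and then every two days. I am fairly confident this will suit 3T3 cells at your LAP concentration and light dose.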